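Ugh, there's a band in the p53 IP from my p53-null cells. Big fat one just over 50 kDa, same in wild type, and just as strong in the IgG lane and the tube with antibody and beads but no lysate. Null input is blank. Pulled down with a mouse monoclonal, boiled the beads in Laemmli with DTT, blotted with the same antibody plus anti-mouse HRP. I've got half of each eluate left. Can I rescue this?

Yes, very likely. That band is your IP antibody's heavy chain, as the no-lysate tube shows. Your anti-mouse HRP detects it right where p53 runs.

Run the remaining eluate and probe with a rabbit anti-p53 and an anti-rabbit secondary cross-adsorbed against mouse IgG. Directly HRP-conjugated anti-p53 also works. To keep your current primary, use a light-chain-specific anti-mouse secondary, which leaves the antibody signal near 25 kDa.

Test the new detection on wild-type input and a little reduced IP antibody before spending your eluates. Success is a band in the wild-type IP, with the null, IgG and no-lysate lanes clear at that size.

If you need to repeat the IP, crosslink the antibody to the beads and elute without DTT, adding it after removing them.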